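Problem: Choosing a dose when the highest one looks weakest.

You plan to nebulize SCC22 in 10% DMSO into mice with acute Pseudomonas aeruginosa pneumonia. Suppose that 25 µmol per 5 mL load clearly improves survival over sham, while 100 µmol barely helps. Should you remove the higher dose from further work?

Likely cause: This decline is expected for SCC22 in 10% DMSO. In water, its benefit is maintained or increases with dose, reaching something like 70 percentage points over sham. DMSO probably interacts with dose, although cohort and inoculum differences could account for some of the contrast. Subtracting the DMSO sham cannot remove such an interaction, because those mice receive no silver.

Action: SCC22 is water-soluble, so prepare both doses in sterile water. Include a concurrent infected water sham, and subtract its survival from that of each treated group. Water is a workable choice, although it is not proven better head to head and may not win at the low dose. Any compound that must stay in DMSO needs a DMSO sham and should be ranked only against others in that vehicle. If its benefit also falls with dose, check airway cell toxicity and then try a DMSO-free formulation.

Decision: Keep the 100 µmol dose of SCC22 under consideration, and judge it on its performance in water.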